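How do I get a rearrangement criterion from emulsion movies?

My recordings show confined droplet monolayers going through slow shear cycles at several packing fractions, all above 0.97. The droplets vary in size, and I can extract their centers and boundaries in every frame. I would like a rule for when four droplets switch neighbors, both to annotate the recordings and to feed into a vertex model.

**First, find where individual contacts start collapsing rapidly, and use that as your threshold.** Across many switches, log the flat contact length, the width of the watery junctions and the spacing of their centers. Verify that the onset persists when you film faster or shear more slowly.

Expect roughly one junction width of flat contact to remain, whether or not the droplets adhere. The textbook criterion lets it dwindle to nothing, but a contact can vanish within tens of milliseconds even under gentle driving. The mechanism is unknown. Waiting for junctions to touch therefore risks a model that yields too late.

Second, determine the equatorial packing fraction φ for every recording. Packing strongly affects yielding, and mixtures with large adhesion differences can compact between cycles.

Third, build a triangulation from the centers. Describe each triangle by an elongation tensor Q, aligned with its long axis and of size ln(aspect ratio)/2, then average with area weights.

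Fourth, obtain the reversible fraction f = ⟨dQxx/dt⟩/⟨Vxx⟩. The brackets are time averages, Vxx is the pure shear rate, and the derivative moves with the droplets.

Fifth, plot f against q = sign(Vxx)Qxx and fit f = 1 − 0.5 exp[(q−Q*)/λ], giving yield elongation Q* and width λ. A good fit should return your measured shapes when you integrate dQxx/dt = fVxx. This analysis requires droplets to relax faster than they are sheared.

Sixth, simulate your size spread and strain amplitude quasistatically with several cutoffs ℓ = α√((1−φ)/ρ), where ρ counts droplets per area. Select α to match Q*(φ), and compare ℓ with the center spacing you measured at onset.

Touching junctions correspond to α ≈ 2.0, whereas 4.4 is a better opening guess, though it is model dependent and drawn from just one system. Polydisperse simulations become unreliable beyond ℓ√ρ ≈ 0.3, so with that guess, handle recordings below φ ≈ 0.995 by imaging alone.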